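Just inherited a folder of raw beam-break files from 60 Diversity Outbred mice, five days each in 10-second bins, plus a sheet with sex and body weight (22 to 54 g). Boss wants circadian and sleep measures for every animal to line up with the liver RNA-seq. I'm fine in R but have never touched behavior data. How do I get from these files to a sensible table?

I'd write one R function that turns a file into a row of measures, provisionally scoring sleep as at least 40 seconds without a beam break. First, find out the light schedule, recording batches, and when each liver was collected, since much of liver expression is rhythmic.

Convert timestamps to hours since lights-on, drop the first day or two for acclimation, and keep the same number of whole days per mouse. Plot every animal's actogram (ggetho does this) to spot dead beams, gaps and disturbances. Keep missing bins as NA, because zeros become sleep.

Then use rle() to find runs of four or more zero bins, counting the whole run as sleep. Do this before splitting by day or phase. I'd report:

- Sleep minutes per 24 hours and in each phase.
- Sleep bout number and median length, which describe fragmentation.
- Daily activity and the percentage occurring in darkness.
- Activity onset relative to lights-off, and peak time from a 24-hour cosinor fit, which lm() can handle.
- Relative amplitude, interdaily stability and intradaily variability, available in nparACT.

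Add ID, sex, weight, cage, batch, usable days and a quality flag. Skip free-running period unless the mice were in constant darkness.

Your weight range limits the sleep columns. The rule works in lean C57BL/6J mice but can miss the extra sleep of obese ones, even with other cutoffs, and may do so in your heavy mice. Possibly a large body trips beams with tiny movements. If the files separate ambulatory counts from repeated breaks of one beam, score sleep using both total and ambulatory counts, and plot the difference against weight. Otherwise, compare scores with and without allowing isolated single counts. A gap that grows with weight suggests an artifact, which could pass for a liver metabolism signal. Keep both versions, but remember that they can agree and both be wrong.

Label the result "inactivity-estimated sleep," and lead with the activity and circadian measures. Tell your boss that comparing sleep across these weights would need validation against simultaneous EEG in light and heavy mice. For the RNA-seq, adjust for sex, batch and collection time, and run the models with and without weight.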